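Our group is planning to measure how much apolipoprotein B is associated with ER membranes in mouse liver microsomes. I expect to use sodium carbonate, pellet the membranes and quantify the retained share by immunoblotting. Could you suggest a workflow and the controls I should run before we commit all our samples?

A carbonate pellet can contain luminal protein. In lactating rat mammary organelles, a little β-casein stays behind and can even float with the membranes. That does not establish a problem in liver, but it justifies one pilot blot.

Run your washed carbonate pellet next to an equivalent amount of unextracted microsomes. Probe for calnexin, protein disulfide isomerase and albumin. Albumin matters because losing a resident luminal enzyme does not show that abundant cargo has left. If both soluble proteins disappear while calnexin remains, carry on with carbonate.

If either lingers, first try 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. This empties rat mammary organelles more completely, and your markers will have to show whether it helps in liver. Use 250 µl per 100 µg of protein for 30 minutes at 4°C with protease inhibitors. Sediment at 110,000 g for an hour, wash and float through sucrose. On that route, count apolipoprotein B as associated only where it floats with calnexin and both soluble markers are gone.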